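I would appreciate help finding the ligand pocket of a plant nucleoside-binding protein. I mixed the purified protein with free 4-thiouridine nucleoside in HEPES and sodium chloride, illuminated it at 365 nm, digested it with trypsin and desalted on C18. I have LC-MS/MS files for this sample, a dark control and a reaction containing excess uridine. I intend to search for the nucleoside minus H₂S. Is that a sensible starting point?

Yes, it is. Extra phosphate matters when peptides are crosslinked to 4-thiouridine within RNA, trimmed with nuclease P1 and collected on TiO₂. There, a single nucleotide bearing two phosphates (+385.9916 Da) can be more common than the expected monophosphate. Your ligand is a free nucleoside, and the mixture has neither an RNA backbone nor a phosphate donor, so neither form needs a place in your search.

Set C9H10N2O5 (+226.0590 Da) as a variable modification on any residue. In a first pass, also try the form retaining H₂S, which is 33.9877 Da heavier, and keep it only if its spectra are convincing. Let fragments carry the whole adduct, the base after ribose loss (+94.0167 Da) or nothing. Accept at least two missed cleavages, and search your protein together with common contaminants and decoys.

Inspect the candidates by hand for ions bracketing the attachment site, then compare their peak areas across your files. A pocket contact should be absent in the dark and weaker with competing uridine, provided uridine binds the same site.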